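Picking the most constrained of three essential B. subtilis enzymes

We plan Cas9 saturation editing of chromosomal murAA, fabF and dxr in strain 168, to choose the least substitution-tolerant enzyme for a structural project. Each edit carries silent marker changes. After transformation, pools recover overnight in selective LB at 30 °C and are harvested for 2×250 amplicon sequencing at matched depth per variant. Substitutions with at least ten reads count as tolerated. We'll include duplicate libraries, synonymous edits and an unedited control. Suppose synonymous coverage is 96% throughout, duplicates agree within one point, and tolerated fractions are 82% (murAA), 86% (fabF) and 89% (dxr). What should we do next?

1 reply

On those numbers murAA leads by four points, more than your duplicates differ. Unequal editing could create such a gap, but 96% synonymous coverage throughout and matched depth argue against it. The silent markers could disturb translation, though the synonymous edits carry them too and are recovered well. MurAA also has a paralogue, MurAB, but it doesn't normally rescue loss of murAA, and any buffering would make your leader look more tolerant.

The harder question is what ten reads demonstrate. Your selection enriches for transformants, and PCR amplifies their DNA whether or not they can still divide. A cell that acquires a lethal edit starts with a supply of wild-type enzyme and may divide several times before stopping. After one night at 30 °C, its descendants could easily clear a fixed read threshold. Leftover donor could contribute too if both primers bind within it. Tolerance of 82 to 89% is suspiciously generous for three essential enzymes, and none of your controls shows that a lethal allele disappears.

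That matters for the ranking because these knockouts need not fail in the same way. Losing MurAA stops peptidoglycan precursor supply, and growing B. subtilis then tends to lyse, removing its DNA from the pellet. Cells short of FabF may stall intact and remain countable, while Dxr loss affects both wall synthesis and respiration. MurAA is also actively degraded by ClpCP, so its inherited supply may run out sooner. It could therefore come first simply because its dead mutants vanish fastest, and duplicates would reproduce that faithfully.

I wouldn't choose the structural target yet. Passage the pools for roughly fifteen to twenty further generations, sequence the start and end, and score each substitution by its frequency change relative to synonymous edits. Use stop codons or catalytic-residue substitutions in each gene to confirm that nulls have dropped out before comparing enzymes. I'm fairly confident the present fractions overstate tolerance, although murAA may still win.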